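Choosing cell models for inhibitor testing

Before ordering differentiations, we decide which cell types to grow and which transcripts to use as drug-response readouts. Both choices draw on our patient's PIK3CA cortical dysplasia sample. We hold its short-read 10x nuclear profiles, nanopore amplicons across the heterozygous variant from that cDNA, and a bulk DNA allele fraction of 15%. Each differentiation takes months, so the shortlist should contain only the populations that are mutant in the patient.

Shortlist cell types using only genotypes from molecules that both sequencers detected.

1. Make permissive calls from barcode-matched long reads, and strict calls from those whose UMI is also assigned to PIK3CA under that barcode in the short reads. Use quality-weighted UMI consensuses for both. Consensus alone can leave enough false mutants to make you grow the wrong cells.

2. Expect around 15% to 30% of genotyped nuclei to be mutant, because shallow sampling misses some heterozygotes. If either set runs far higher, stiffen read and UMI requirements and recheck.

3. Select models from the strict carriers. Leave sparsely sampled types undecided, because having few calls can mimic absence.

4. Hold a place for microglia if they remain mutant under strict rules, and check DNA before dropping them. Their status in dysplasia is contested among labs.

5. Pick readouts by comparing permissive mutant and reference-only nuclei within selected types, which improves power. Require matching directions from strict calls. Their error rate is also unknown, so seek joint DNA and RNA confirmation.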